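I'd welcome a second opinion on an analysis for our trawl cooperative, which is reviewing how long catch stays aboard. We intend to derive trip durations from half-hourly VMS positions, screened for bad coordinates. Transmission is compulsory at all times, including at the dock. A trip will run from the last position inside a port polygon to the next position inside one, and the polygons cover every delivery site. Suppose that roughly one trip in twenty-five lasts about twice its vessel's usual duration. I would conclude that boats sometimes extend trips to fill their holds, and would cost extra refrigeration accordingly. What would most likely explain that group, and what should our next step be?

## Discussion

A group at about twice the usual duration makes me suspicious. Boats staying out to fill their holds should add variable amounts of time, giving a smear of longer trips. A doubling is what I would get by joining two ordinary trips, and this algorithm joins them whenever no position survives from the intervening port call.

How could that call disappear? Landing at an unmapped site is ruled out by the polygon coverage. Compulsory transmission makes routine switching off unlikely, although it does not guarantee reception. A boat could enter and leave between half-hourly positions, but unloading a trawler usually takes longer than that, so this should be limited to very quick deliveries.

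That leaves the journey from transmitter to analysis table. A berthed boat reports repeated, nearly identical positions right against the shoreline. If the coordinate screen rejects points on land, an imperfect coastline can remove the whole stay, and a duplicate or zero-speed filter can do similar damage. Quayside structures can also block transmission. With a tight polygon, the approach and departure positions may both lie outside it, leaving no evidence of arrival. I cannot tell which of these applies without seeing the records, but each gives the same doubling.

Weather, breakdowns and poor fishing could produce some real long trips, though none naturally favours a factor of two. I therefore think the group most likely consists of pairs of trips merged across a missed port call, and I am fairly confident of that if the cluster is distinct.

The next step is to match those trips against landing receipts and inspect their unscreened tracks near the midpoint. A delivery inside the supposed trip settles the matter, since the catch came off then. I would split those trips, recalculate durations and cost refrigeration only for the long trips that remain.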